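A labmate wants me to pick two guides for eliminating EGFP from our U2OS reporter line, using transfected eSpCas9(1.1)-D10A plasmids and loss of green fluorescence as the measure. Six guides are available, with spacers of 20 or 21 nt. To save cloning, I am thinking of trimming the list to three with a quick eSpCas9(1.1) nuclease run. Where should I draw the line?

A guide can give little knockout with eSpCas9(1.1) and plenty once it is paired with another guide and the D10A version. That includes 21-nt guides. Wherever I draw my line, then, part of the best pair could fall beneath it.

I'll let the quick run identify my good cutters and use those as anchors. Every weaker guide that is expressed and has its target and PAM gets an anchor on the opposite strand, where one lies within about 100 bp with the PAMs facing out. Then I'll measure EGFP loss for these and the anchor-only pairs using the nickase itself.

For comparison I need single-guide nickase wells, the weaker guides with nuclease, a non-targeting well and a trusted pair, all with the same DNA load. A weak guide stays if its pair clearly outdoes its nuclease result and both lone nicks. If it doesn't, and the trusted pair behaves, I'll swap the anchor or try Sniper-Cas9-D10A or ordinary D10A before redesigning. My labmate gets the pair that leaves the fewest green cells.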